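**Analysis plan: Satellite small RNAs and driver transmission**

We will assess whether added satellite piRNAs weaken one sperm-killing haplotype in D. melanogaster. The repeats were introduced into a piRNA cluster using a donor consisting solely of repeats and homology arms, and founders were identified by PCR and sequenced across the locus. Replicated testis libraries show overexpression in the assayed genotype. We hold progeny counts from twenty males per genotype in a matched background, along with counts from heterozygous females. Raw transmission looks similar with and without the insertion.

An unchanged phenotype can mislead when a selection marker with a strong promoter remains in the cluster, because the RNAs may then be plentiful yet inactive. Such an allele needs excision and retesting. Our donor delivered only repeats, so there is no marker promoter to remove, and we will analyze the existing crosses directly.

For each genotype, we will estimate relative viability, w, by dividing driver by non-driver progeny from heterozygous females, where sperm killing does not operate. Each male's corrected transmission will be D/(D + wN), with D and N denoting his driver and non-driver offspring. We will compare insertion and parental genotypes using males as the replicates, and report the difference with its confidence interval.

We will also report the fold increase in satellite RNAs and inspect the host cluster's output for changes caused by the insertion.

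If the interval excludes a meaningful reduction, we will conclude that this RNA dose does not appreciably weaken this haplotype. We will make no claim about higher doses or other drivers.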